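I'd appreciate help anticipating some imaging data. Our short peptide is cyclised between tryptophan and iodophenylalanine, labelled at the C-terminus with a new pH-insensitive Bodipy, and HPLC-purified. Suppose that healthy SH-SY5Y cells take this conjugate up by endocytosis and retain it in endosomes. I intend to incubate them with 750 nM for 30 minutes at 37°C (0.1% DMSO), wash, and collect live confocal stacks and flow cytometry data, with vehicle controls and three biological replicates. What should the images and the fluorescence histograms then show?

If I imagine this experiment misleading me despite clean vehicle controls, the likeliest explanation is something the conjugate itself does, since DMSO alone only shows me autofluorescence and solvent effects.

I first wonder whether the peptide could damage membranes and stain the injured cells. For that to dominate, it would have to permeabilise a substantial fraction of them within 30 minutes at 750 nM. Membrane-lytic peptides are usually cationic and amphipathic, and generally need micromolar concentrations or more. Nothing described suggests such activity, and the exposure is brief, so I consider it unlikely. Damage would also look different, with diffuse staining, rounding or blebbing, and altered scatter. A spectrally separate viability dye would exclude the few dead cells present in any harvest.

Next I consider that a hydrophobic Bodipy conjugate could stick to the cell surface, which the cytometer would count as uptake. That could inflate the shift somewhat, but to change the interpretation it would have to rival the internal signal after washing, and the confocal stacks would then show an obvious rim. Free dye could stain internal membranes or lipid droplets, but HPLC purification and the short incubation leave little opportunity for that, especially if the label stays within endosomes as supposed.

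I therefore expect discrete fluorescent puncta inside the cytoplasm, scattered through the cell body with some near the nucleus and perhaps in the processes. Nuclei should be dark, with little diffuse cytosolic signal. Because the dye is pH-insensitive, endosomal acidification should neither extinguish nor enhance it. The live-cell histogram should move to the right of the vehicle peak as one fairly broad population, by an amount I can't predict from these details. Together, those results would show uptake and vesicular retention, without implying delivery to the cytosol.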